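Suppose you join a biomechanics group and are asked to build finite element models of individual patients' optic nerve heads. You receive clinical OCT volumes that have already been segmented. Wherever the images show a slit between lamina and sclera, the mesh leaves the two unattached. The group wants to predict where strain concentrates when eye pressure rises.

Before you run anything, ask what that slit is made of, because cutting an attachment changes the strain all around it. The sclera is birefringent. It can shift light into a polarization that a conventional scanner cannot detect, and then sound tissue looks empty. You might trust the slit because it continues through the volume and shows en face, but the collagen continues through the volume too.

So have those eyes densely rescanned with polarization-diversity detection, with equal reference power in both channels. You get two complex signals. Add them and then square the magnitude, |E1 + E2|², and find your slit in that conventional-looking picture. Now, on the same slice, square first and then add: |E1|² + |E2|². This picture is independent of polarization. If the slit fills, and the en face pair agrees, reconnect your mesh. If it remains without a shadow to explain it, you have support for the cut.

What if you have only the old scans? Name the scanner, call each slit a suspected defect with birefringence artifact not excluded, and solve the model both attached and detached. Trust the conclusions that hold both ways.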